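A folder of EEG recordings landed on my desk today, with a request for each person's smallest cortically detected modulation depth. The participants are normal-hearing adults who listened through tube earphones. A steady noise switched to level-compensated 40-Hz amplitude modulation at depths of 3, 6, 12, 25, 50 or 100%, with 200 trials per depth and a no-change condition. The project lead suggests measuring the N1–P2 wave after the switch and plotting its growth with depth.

My first question is whether there will be enough responses to support a curve. In cochlear-implant users, the change response usually drops out below full depth although modulation is still encoded. There I would test the 40-Hz steady-state response and use its phase delay to rule out electrical artifact. These people, however, hear acoustically with normal ears. Their change responses ordinarily persist well below full depth and shrink gradually, so the suggested analysis suits the job.

1. I will filter at about 1–30 Hz and use Cz referenced to the averaged mastoids.

2. I will cut epochs from 100 ms before the switch to 500 ms after it, subtract the baseline, and reject blinks and movement by one rule for all conditions.

3. I will average by person and depth. The full-depth waveform will locate N1, near 100 ms, and P2, near 200 ms. My search windows must allow for later peaks at shallow depths.

4. I will measure N1–P2 amplitude in every average. Picking peaks gives a positive value even in noise, so I will apply the same measurement to resampled no-change averages with matching trial counts and take their 95th percentile as my criterion.

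5. I will fit a rising curve to each person's amplitudes and read off the depth at which it crosses that criterion. The crossing should lie near the boundary between absent and present responses. If it falls outside the tested range, I will report only a bound.

6. I will resample trials for confidence intervals and compare odd and even trials to see that the waveforms repeat.

I will label the results as thresholds for cortical detection of the change, since nobody collected behavioral judgments. The lead's plan can go ahead as proposed.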